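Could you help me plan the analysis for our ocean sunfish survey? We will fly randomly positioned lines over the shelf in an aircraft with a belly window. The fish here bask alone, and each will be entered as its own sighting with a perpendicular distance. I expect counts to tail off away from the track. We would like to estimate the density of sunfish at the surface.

Falling sighting counts can mislead when observers bundle animals into groups, since fewer groups may hold just as many animals. Each of your sightings is one fish, so fewer sightings really does mean fewer sunfish recorded.

Truncate the sparse tail at distance w, fit half-normal and hazard-rate curves, and choose by AIC and goodness of fit. Assuming surface fish on the track are seen, density is n/(2wLp), for n retained fish, line length L and mean detection probability p. Bootstrap transects for intervals. Go ahead with standard distance sampling.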